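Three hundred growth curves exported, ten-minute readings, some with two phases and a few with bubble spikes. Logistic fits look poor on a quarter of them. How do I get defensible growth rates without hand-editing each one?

I'd drop the logistic model and estimate the maximum specific growth rate from a sliding-window regression of ln(OD) against time, using one script for all 300 curves. A logistic assumes a single symmetric rise, so it can't describe two phases and often misfits ordinary curves too.

- Subtract the medium blank first. Exclude readings below a fixed floor, often about 0.02 corrected OD, because noise there creates spuriously steep slopes. Also exclude readings above your reader's linear range.
- Mask spikes with a Hampel filter, starting with seven points and a threshold of three scaled median absolute deviations. Treat them as missing, and flag longer disturbances, since a persistent bubble will get through.
- Fit windows of about seven to nine points for fast growers, widening to roughly one doubling time for slow ones. Take the steepest slope that passes a preset check, such as R² above 0.98 with at least six retained points. Doubling time is ln(2) divided by that slope.
- Identify two-phase curves from the smoothed slope over time, requiring two sustained peaks with a clear trough between them. Report each phase separately, so you don't compare the first phase in one well with the second in another.
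- Flag wells with no acceptable window or more than about 10% of points masked, and report how many were excluded per condition.

In R, fit_easylinear in the growthrates package does a similar window fit, and gcplyr is useful for derivatives and diauxic shifts. If the windows remain noisy, take the derivative of a smoothing spline fitted to ln(OD). If many curves have no clear exponential stretch, compare area under the curve over a fixed period instead.

Tune the settings on about 20 varied curves with treatment labels hidden, then freeze them. Plot every curve with its chosen window and masked points for a quick visual check, and rerun with shorter and longer windows to show that the conclusions hold. Calculate uncertainty across biological replicates, since overlapping windows and technical wells aren't independent.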